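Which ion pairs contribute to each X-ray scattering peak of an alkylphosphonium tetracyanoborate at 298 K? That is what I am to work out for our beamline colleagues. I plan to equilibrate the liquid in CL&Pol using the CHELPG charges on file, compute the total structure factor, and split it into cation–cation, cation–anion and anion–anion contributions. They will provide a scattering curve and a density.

My assignments will depend on where the simulated anions sit. With CHELPG charges in this polarizable liquid, they tend to aggregate, and both ions diffuse several times too slowly. I could end up explaining a real peak with an artifact of the model.

So I need atomic dipole moment corrected Hirshfeld (ADCH) charges on tetracyanoborate, with Lennard-Jones well depths scaled for cation–anion contacts and no others. That combination reproduces experimental density and diffusion. Scaling the like-ion contacts too would leave the ADCH liquid insufficiently dense.

Why would CHELPG go wrong? Perhaps the potential fit barely pins down the buried boron and carbon charges, and induced dipoles magnify the error. Or perhaps the Lennard-Jones attraction between anions is too strong and ADCH just offsets it. Both are only possibilities, and my choice rests on agreement with experiment whichever holds.

That agreement doesn't establish that the aggregation disappears. I'll therefore run the ADCH model, inspect its anion–anion distribution, and check the computed scattering against the measured curve as I assign the peaks.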